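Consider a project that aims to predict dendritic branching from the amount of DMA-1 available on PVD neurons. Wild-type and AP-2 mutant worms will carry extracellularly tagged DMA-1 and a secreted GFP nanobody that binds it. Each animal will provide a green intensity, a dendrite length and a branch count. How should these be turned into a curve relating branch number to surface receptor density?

A hasty curve would put AP-2 mutants at the low-receptor end, because they are dimmer, when their surface density could be unchanged or higher. Even the slope's sign could be wrong.

1. Start with binding. Nanobody meets receptor outside the cell and may remain attached after uptake. Background-corrected green is therefore G = aS + bI, where S is surface receptor, I is internalized receptor, and a and b describe labeling and brightness in each pool.

2. Take the difference between genotypes. With labeling unchanged, ΔG = aΔS + bΔI. Green falls whenever the internal loss outweighs the surface gain. This probably explains the mutant's dimness, but lower expression, delivery or nanobody supply could too.

3. Note that one measurement cannot determine two pools. A cytoplasmic red tag on endogenous DMA-1 identifies biosynthetic receptor as red only, but S and I both carry two colors. Dividing by red cannot separate them.

4. Locate the green. Image both genotypes and controls lacking the extracellular tag identically, with RAB-7 in a third color. Sum punctate and diffuse signal separately, and compare red signal, cell-body retention and nanobody secretion. Substantial endosomal green disqualifies G as the predictor, while green elsewhere is not necessarily external.

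5. Eliminate I experimentally, which matters most. With extracellular pHluorin on endogenous DMA-1, a brief pulse of membrane-impermeant acid quenches only exposed receptor. The internal contribution cancels in Q = F(before) − F(acid), leaving Q proportional to S.

6. Divide Q by the imaged membrane area, or by dendrite length if calibers match. Fit branch count against this density, including genotype, since AP-2 loss may affect branching in other ways.

Is this sure to work? No. The subtraction is a sound surface measurement, but acid must reach PVD without acidifying its interior, and the tagged receptor must function. Confirm normal branching in tagged wild type, rapid reversible quenching and a steady cytoplasmic pH sensor, then build the curve from Q.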